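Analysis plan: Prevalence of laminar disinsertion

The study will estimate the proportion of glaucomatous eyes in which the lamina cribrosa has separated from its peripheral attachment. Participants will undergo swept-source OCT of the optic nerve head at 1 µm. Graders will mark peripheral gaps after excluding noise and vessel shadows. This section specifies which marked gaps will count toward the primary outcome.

A marked gap will count only if it survives polarization-independent imaging. Conventional detection can miss returning light and create a band resembling disinsertion. Although uncommon, this would inflate the prevalence, and neither frame averaging nor consistency across B-scans and en face views excludes it.

Every eye with a marked gap will be referred for polarization-diversity OCT, with the reference powers equalized between channels. The complex signals E1 and E2 will yield two reconstructions. Graders will first identify the marked gap in |E1 + E2|², which approximates conventional imaging, to establish the correct location. They will then assess that location in |E1|² + |E2|², using cross-sectional and en face views. Attenuation coefficient maps derived from conventional images will not be substituted, because they retain the band.

Gaps that fill in will be classified as artifacts. Untested gaps will be tabulated separately, by device, as "Suspected laminar disinsertion; birefringence artifact not excluded." The primary numerator will comprise eyes with at least one persistent gap that no vessel shadow explains.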